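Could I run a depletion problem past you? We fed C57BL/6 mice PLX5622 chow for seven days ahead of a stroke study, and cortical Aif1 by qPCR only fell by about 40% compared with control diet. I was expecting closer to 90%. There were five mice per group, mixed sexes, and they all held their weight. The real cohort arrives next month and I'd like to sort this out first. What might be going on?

My best bet is underdosing from the chow, since seven days at 1,200 ppm usually removes 80 to 90% or more of cortical microglia. I'd check these in order:

1. The diet may be wrong or degraded. Confirm that it is 1,200 ppm, because the 300 ppm formulation gives partial depletion much like yours. Replace old or poorly stored chow, and keep it sealed at 4°C.

2. The qPCR may understate cell loss. Bulk Aif1 reflects expression per cell as well as cell number. Check melt curves and no-RT controls, and run P2ry12 and Tmem119 on the same cDNA.

3. Exposure may have been insufficient. Stable weights argue against food refusal, provided no ordinary chow was available. Plot individual values by cage and sex, since females can deplete less completely.

The quickest way to separate poor depletion from a misleading readout is to count Iba1-positive cells in three matched cortical sections per mouse. If counts are down about 90%, the diet is fine.

Order a fresh lot now and test three or four mice per group against control diet at 7 and 14 days. If depletion remains poor, have the chow assayed and extend feeding to 21 days. For the stroke cohort, allow at least 14 days and continue the diet after surgery, including in any softened food, because microglia rebound within days.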